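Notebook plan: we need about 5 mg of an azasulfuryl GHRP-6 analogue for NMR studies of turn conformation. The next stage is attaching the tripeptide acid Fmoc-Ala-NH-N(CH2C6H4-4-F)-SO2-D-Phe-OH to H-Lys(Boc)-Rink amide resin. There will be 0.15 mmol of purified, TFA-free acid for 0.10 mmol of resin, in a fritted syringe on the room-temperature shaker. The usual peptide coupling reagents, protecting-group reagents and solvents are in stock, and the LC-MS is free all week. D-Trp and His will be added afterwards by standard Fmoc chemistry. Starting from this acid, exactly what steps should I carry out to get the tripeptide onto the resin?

Routine coupling, with a uronium reagent and plenty of base, was designed for Fmoc amino acids. They are cheap enough to use in large excess, resist racemisation, and have no other group that readily reacts. Your fragment needs checking on each count.

With peptide fragments, the usual worry is that the preceding amide carbonyl attacks the activated acid, forming an oxazolone that loses its stereochemistry. Your D-Phe nitrogen carries a sulfonyl group instead, so that route is closed. The lysine amine is also unhindered, and there is no residual TFA to compete for it.

The backbone NH groups deserve more thought, because both the sulfamide and hydrazide are more acidic than ordinary amides. Count from the hydrazide NH through the benzylated nitrogen, sulfur, the D-Phe nitrogen and its alpha carbon to the activated carbonyl, and you have a possible six-membered ring. Closing it would divert your fragment. However, that nitrogen is already acylated and is a poor nucleophile while neutral. The risk mainly arises if you add base or leave the activated acid waiting without an amine. A carbodiimide coupling directly on the resin avoids both, whereas installing extra protection would spend scarce material.

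Finally, 1.5 equivalents is a modest excess, so use a concentrated solution and allow time. Complete conversion is unnecessary, since 0.10 mmol corresponds to roughly 90 mg of final peptide and you need five.

Swell the resin in DMF for 30 minutes and drain. Add the acid and HOBt (0.15 mmol each) in about 1.5 mL DMF, then DIC (0.15 mmol, 23 µL). Use no base and no preactivation, to limit the cyclisation risk. Shake overnight, wash with DMF and dichloromethane, and confirm attachment by LC-MS of a small cleaved sample before removing Fmoc. I am fairly confident this will supply enough.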